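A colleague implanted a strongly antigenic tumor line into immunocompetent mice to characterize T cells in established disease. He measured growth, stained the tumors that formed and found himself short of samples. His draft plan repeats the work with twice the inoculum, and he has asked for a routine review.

Rushing ahead could again describe only the tumors that escaped early CD8 rejection, which doubling the inoculum may not overcome. Instead, pair implantation with a lone intraperitoneal injection of 200 µg depleting anti-CD8. All the grafts can then survive, and in roughly three weeks the rebounding CD8 cells are plentiful in tumors and positive for exhaustion markers. Pilot this, as evidence is limited. Any immunotherapy extension needs identically treated, undepleted mice and CD103 staining, because transient early blockade can abolish cures from anti-CTLA4 with radiation. Starting that regimen three weeks after depletion has yet to be examined.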